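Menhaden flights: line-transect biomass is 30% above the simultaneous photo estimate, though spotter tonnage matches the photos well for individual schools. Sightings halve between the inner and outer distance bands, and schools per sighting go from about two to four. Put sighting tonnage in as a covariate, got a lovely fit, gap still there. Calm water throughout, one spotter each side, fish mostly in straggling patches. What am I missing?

I suspect that what counts as a sighting changes with distance. Spotters split a straggling patch into small groups nearby but lump it farther out. Half as many sightings with twice as many schools means that, if your bands are equally wide, school detection is roughly flat. The model then corrects for misses that never happened, and a tonnage covariate can fit beautifully without fixing that.

1. Plot total schools and tonnes per unit area against distance. Flat totals support lumping, whereas simply missing small groups should make them fall.
2. Match sightings to the photos. See whether distant sightings merge groups that would have been split nearby, or include schools beyond the strip edge, which also inflates biomass.
3. Recalculate as a strip transect over exactly the photographed area. If the gap disappears, the detection correction is the likely culprit. If it remains, look for patches counted by both spotters, wrong band widths, or schools missed in photo glare.

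Next flight, record each school's own distance. Where they come too fast, tally schools and tonnage by band, using strut marks and splitting patches at the boundaries and trackline.

For the existing data, use the strip estimate out to where totals stay flat, or calibrate against the photos if schools cannot be assigned to bands.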